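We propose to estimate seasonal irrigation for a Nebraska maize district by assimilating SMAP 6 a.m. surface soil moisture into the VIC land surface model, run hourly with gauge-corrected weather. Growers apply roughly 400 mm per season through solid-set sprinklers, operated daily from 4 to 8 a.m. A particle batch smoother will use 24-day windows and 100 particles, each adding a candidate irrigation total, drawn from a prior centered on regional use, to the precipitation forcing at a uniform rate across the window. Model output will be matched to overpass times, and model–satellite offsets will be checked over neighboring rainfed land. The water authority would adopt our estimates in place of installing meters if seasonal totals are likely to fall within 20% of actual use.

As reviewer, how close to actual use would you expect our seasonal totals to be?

The sprinklers are halfway through their run when SMAP passes over. Spread across roughly 100 days, 400 mm is about 4 mm a day, delivered at 1 mm an hour. Your particles deliver the same water at a sixth of that rate, around the clock. The smoother will therefore compare a field under active sprinkling with a modeled field under perpetual drizzle, and it can explain any difference only by changing the total.

That difference could be substantial. Morning retrievals work well partly because the surface has normally settled overnight. Here, about 2 mm has just landed on the leaves and uppermost soil, where it can affect microwave emission out of proportion to its contribution to storage. Meanwhile, VIC will pass the drizzle through its canopy, keeping leaves wet through the afternoon and evaporating water that would really have reached the ground. I expect both the fresh surface wetting and the excess modeled evaporation to favor particles with too much irrigation, although wet foliage complicates the retrieval's response.

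Matching model output to overpass times does not resolve this, because the water still enters the model at the wrong hours. The rainfed comparison can reveal a general offset, but those fields are never being sprinkled during observation. Nor will more windows average the error away, since it recurs at every morning overpass. Rainfall error worries me much less given the gauge correction, and 100 particles should suffice for one unknown per window.

Dense midsummer maize and any rainfed land within the footprint will weaken the irrigation signal. That might offset some overestimation or leave the result near your prior, but neither would show that you can measure a season in which use changes.

I would expect totals to run high, with an error beyond your 80 mm allowance more likely than not. I am moderately confident of the direction and much less sure of the size. I recommend revising the particles to apply water from 4 to 8 a.m., then checking one season against temporary meters on a representative sample of fields. The authority should not forgo meters on the present design.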